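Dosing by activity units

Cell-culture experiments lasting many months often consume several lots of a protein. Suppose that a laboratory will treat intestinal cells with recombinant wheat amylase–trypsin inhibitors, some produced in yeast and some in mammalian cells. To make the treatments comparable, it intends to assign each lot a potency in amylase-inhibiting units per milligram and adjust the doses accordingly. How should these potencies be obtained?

First establish that each protein has a potency to measure. Inhibitors 0.19, CM1 and CM3 from Pichia SuperMan5 do not inhibit commercial α-amylase or trypsin, probably owing to misfolding. CM3 from 293T cells also inhibits neither. Dose corrections calculated from such readings would be ratios of noise.

Titrate each fresh protein next to a native wheat preparation, with matched buffer and a mock purification. Keep the amylase assay where the recombinant protein inhibits dose-dependently and the blanks do not. If nothing inhibits, examine the assay, enzyme source and native reference. If only the reference inhibits, use circular dichroism: little helix points to misfolding, whereas a helical spectrum justifies trying another target.

CM3 from 293T cells does inhibit α-glucosidase, making this the first alternative for that product, with a known inhibitor as control. Such units cannot replace amylase units or be assumed to apply to the yeast products.

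Assign potencies and adjust doses only after the chosen assay shows both a dose response with fresh protein and reduced inhibition after deliberate damage.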